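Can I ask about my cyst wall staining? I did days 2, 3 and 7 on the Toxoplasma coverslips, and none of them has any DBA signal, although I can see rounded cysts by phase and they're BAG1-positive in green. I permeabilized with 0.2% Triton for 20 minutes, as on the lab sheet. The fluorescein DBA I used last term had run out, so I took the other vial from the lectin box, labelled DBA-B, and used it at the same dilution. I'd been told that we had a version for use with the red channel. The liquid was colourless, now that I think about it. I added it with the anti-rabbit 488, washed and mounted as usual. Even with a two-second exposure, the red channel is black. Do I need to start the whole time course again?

No, you can almost certainly rescue these coverslips. DBA-B very likely means biotinylated DBA, which has no fluorophore and needs fluorescent streptavidin to show up. That fits the colourless liquid and the black channel at every time point. Check the label or datasheet to confirm. Your Triton step is fine, and the lectin is probably still bound.

Try one day-7 coverslip first, keeping the others dark at 4°C.

- Peel off any nail varnish and soak the slide in PBS until the coverslip floats free. Hard-set mountant may take a few hours or overnight. Don't prise it off, and keep track of the cell side.
- Wash three times for 5 minutes in PBS, then block for 20 minutes in 3% BSA. Avoid milk, which contains biotin.
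- Add streptavidin conjugated to Alexa Fluor 568 or 594 at about 2 µg/ml, typically 1:500 to 1:1,000, for 45 minutes in the dark.
- Wash three times and remount. Start with a normal, short exposure.

You should see red rims around the BAG1-positive parasites, although day-2 walls may be faint or incomplete. Streptavidin also labels naturally biotinylated proteins in the apicoplast and host mitochondria, so don't count internal dots or threads as DBA signal. A spare coverslip given streptavidin alone will show you that background.

If there is still no rim, reapply DBA-B at 10 µg/ml for an hour, wash and repeat the streptavidin, since the old dilution may not suit this stock. If you have no streptavidin, or the vial turns out to be something else, rhodamine DBA at 10 to 20 µg/ml should work on the same coverslips, although bound DBA-B may weaken it a little. It's worth searching for that too, as it may be the red version you were told about. Avoid fluorescein DBA here, because BAG1 already occupies green.

Once the test coverslip works, do all the rest together so the time points stay comparable.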